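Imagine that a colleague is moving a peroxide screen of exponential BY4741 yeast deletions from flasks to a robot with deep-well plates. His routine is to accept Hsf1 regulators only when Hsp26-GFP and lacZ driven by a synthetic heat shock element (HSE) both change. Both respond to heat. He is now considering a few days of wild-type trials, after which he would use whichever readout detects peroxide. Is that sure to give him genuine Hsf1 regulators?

Each well's reading reflects protein accumulated from one promoter, so it depends on transcription, translation and the assay as well as on Hsf1. In this strain, peroxide can induce HSE-lacZ with little change in Hsp26-GFP, although heat raises both. His usual rule could then discard real hits, because a deletion cannot remove a GFP response that was never there.

Even so, the answer is no. The trials are worth doing because they show which reporter responds, but they cannot show that Hsf1 drives it. The split is unexplained. It might reflect different forms of Hsf1, other regulators, or the assays themselves. He should extend his plan as follows.

1. He should run the trials in his own plates, since labs report differing results. Each reporter needs three wild-type cultures at A600 0.2–0.8, with a matched mock, heat, and two peroxide doses, sampled early and late.
2. He can start with 42°C for 20 minutes for heat, making sure that the wells reach temperature. One peroxide treatment can be 3 mM for 30 minutes, followed by another 20 minutes at 30°C.
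3. If nothing but heat gives a signal, he should check target mRNA before declaring activation undetectable. If heat gives none either, he should examine density and the assay.
4. If both reporters detect peroxide at one dose, time and phase, he should retain his agreement rule. If just one does, he should screen with it and deny the other a veto.
5. He should challenge deletions with a second stress to show that the reporter still works. Failure with heat need not mean a broken reporter: HSE-lacZ needs SIR2 for heat and YAP1 for peroxide, and each deletion spares the other response.
6. As a first test of Hsf1 dependence, he should measure target mRNA and mutate the responding promoter's HSEs. If the response is unaffected, he should not assign it to Hsf1.

He should go ahead with the trials and call his hits candidates until their dependence on Hsf1 has been tested.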